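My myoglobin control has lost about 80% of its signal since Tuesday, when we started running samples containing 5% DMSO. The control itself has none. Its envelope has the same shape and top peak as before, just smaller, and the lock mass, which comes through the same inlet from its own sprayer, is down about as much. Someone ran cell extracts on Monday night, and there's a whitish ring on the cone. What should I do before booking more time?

Clean the sample cone first. Monday's extracts probably fouled it, as the ring suggests. The lock mass has fallen equally despite having its own sprayer, which points to the shared inlet, and the unchanged envelope argues against DMSO.

Put the instrument in standby, let the source cool and close the isolation valve if fitted. Following the manufacturer's procedure, sonicate the cone and its gas cone for about 15 minutes each in methanol and water with formic acid, water, then methanol. Dry with nitrogen and wipe the baffle.

Rerun myoglobin and the lock mass at the old settings, and book if both recover. Otherwise, ask the facility to check vacuum readings, the ion block and first ion guide, then detector gain. Future extracts should be desalted, with the early eluent diverted to waste.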